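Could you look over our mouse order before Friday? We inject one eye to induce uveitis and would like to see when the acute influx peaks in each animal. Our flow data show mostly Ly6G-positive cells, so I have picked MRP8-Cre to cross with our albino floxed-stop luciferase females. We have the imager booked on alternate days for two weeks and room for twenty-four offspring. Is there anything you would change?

The light recorded over an eye comes partly from surrounding tissue, which shines brightly and differently at each visit. With MRP8-Cre (S100A8-Cre), even an eye packed with neutrophils may look like its neighbor until you dissect it. Buy LysM-Cre instead, and keep your Ly6G staining, since this driver covers other myeloid cells too. The supporting evidence is modest, so begin with a handful of live mice. For each session, compute (injected eye flux − untouched eye flux) / head fur flux. Breed all twenty-four once that contrast clears baseline and shams and agrees with your flow data.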